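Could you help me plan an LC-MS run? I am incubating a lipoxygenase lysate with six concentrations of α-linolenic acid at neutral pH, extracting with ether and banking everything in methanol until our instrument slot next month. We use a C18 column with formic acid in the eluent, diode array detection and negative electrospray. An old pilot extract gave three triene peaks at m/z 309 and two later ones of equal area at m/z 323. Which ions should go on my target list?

Patterns like yours arise when an allylic epoxide opens in two different places: some in the incubation tube, where water gives diols, and some in the storage vial, where methanol gives methoxy adducts. The 15,16-epoxytriene from your substrate can apparently outlast half an hour in neutral lysate and an ether extraction, unlike leukotriene A4. Simply standing in methanol then produces two 9-methoxy-16-hydroxy diastereomers in a 1:1 ratio. Their mass of 324 fits your m/z 323, while diols of mass 310 fit m/z 309.

Target both ions, but above all change how you bank the samples.

1. Use as little acid as possible in the extraction, dry the ether and evaporate it cold.
2. Inject promptly where you can. Bank the remainder in about 1 mL of dry acetonitrile under argon at −80°C, using amber vials with PTFE-lined caps.
3. Reserve a methanol aliquot and inject it early and late alongside its acetonitrile partner. Growth of the 323 pair only in methanol points to surviving epoxide.
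4. Leave methanol out of the diluent and eluent. Aqueous formic acid may also open the epoxide, so a missing epoxide peak does not establish its absence.
5. Confirm identities offline. Reduce and esterify with minimal methanol contact, then separate on silica with 0.7% and then 5% isopropanol in hexane. By GC/MS, silylated adducts should have a mass of 410 and diols 468. After hydrogenation, look for m/z 201 from adducts and 259 from 9,16-diols.
6. For the pilot, report confirmed adducts as artifacts and sum them with the hydrolysis diols to estimate epoxide formation. Calibrate first, because electrospray responses differ, and remember that double dioxygenation can contribute 9,16-diols.

The evidence for survival is indirect and comes from one enzyme system. Aprotic banking has not been validated, so compare a fresh injection with a stored one.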